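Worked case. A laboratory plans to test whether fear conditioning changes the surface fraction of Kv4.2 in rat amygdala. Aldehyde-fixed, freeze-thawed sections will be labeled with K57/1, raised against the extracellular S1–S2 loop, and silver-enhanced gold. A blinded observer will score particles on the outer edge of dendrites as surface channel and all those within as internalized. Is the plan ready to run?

The scoring scheme gives biological meaning to the side on which a particle falls, although that side has only been inferred from the immunogen. If such an inference fails, the resulting error is systematic. Blinding and larger samples cannot remove it, since every observer applies the same faulty rule to every specimen.

In this design, label belonging to the plasma membrane would enter the internalized column. The surface fraction would come out much too low in both groups, and real movement away from the membrane could pass unnoticed.

The plan therefore needs revision. K57/1 labels the cytoplasmic side of the plasma membrane in fixed rodent amygdala, notwithstanding its extracellular immunogen. The finding is qualitative and unexplained, but gold, peroxidase and replica methods agree on it.

Begin with a pilot, recording particles on either side of membranes cut in clean cross-section. Run an antibody against the intracellular C-terminus in parallel, and test specificity on identically processed wild-type and knockout mouse tissue. From the observed distribution, define a membrane-associated band that includes the particles lining the inner edge. Reserve the intracellular category for particles deeper than that band, and fix both definitions before blinded counting begins.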